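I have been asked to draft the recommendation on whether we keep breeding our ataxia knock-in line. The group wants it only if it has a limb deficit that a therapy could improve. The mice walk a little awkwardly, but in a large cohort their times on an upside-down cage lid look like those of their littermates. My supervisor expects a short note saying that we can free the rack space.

Ordinarily I would take matching times as grounds to close the colony. But impaired mice can stay up by keeping still, hooking their hind paws and wrapping their tails, so even this cohort leaves a large deficit plausible. I will film the lid test and score those behaviors. Then I will give three 60-second trials on a 3 mm rod above padding, where mice must lift their hindquarters and travel. I will record falls, hind paw lifts and travel, counting arrival at an end post as success. Until then, strength is unresolved and the colony stays.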